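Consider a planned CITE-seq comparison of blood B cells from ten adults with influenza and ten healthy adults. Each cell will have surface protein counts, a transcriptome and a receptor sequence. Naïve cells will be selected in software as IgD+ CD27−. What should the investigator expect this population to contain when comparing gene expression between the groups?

Roughly 30% of this computational gate can be cells that combined RNA, protein and receptor data classify as memory. The share can vary with disease, mimicking changes within naïve cells. Results differ between labs, however, and fluorescence-sorted cells appear much cleaner on limited evidence.

Replotting IgD and CD27 cannot verify identity. Instead, examine heavy-chain isotypes and mutations in a few donors per group, with memory cells as positive controls. Keep the gate if every group is unswitched and nearly unmutated. Otherwise, classify cells individually and confirm expression differences among those classified as naïve.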